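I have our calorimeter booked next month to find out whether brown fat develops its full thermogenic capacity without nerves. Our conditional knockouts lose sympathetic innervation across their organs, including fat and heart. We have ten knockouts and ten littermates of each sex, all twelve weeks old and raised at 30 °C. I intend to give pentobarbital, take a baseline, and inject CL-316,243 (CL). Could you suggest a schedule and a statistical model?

The most important change is to leave out the pentobarbital. With their hearts denervated, your knockouts probably cannot overcome its cardiopulmonary depression, so normal fat could look severely impaired. Matching doses will not help. This concern rests on small groups in a single model, which makes your own tissue measurements especially useful.

Begin with a pilot to see how long awake mice take to settle after injection. On test days, give each mouse 90 minutes alone in a 33 °C cage, inject saline, and wait that interval. Follow with subcutaneous CL at 1 mg/kg and three hours of recording.

Calculate induced energy expenditure (EE) as the sustained mean, initially minutes 40–180, less settled baseline. Fit `induced EE ~ genotype * sex + body mass`, contrast genotypes within sexes, and see whether movement explains any difference.

Afterward, digest fresh brown fat with collagenase. Read oxygen consumption before and after successive CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM). Claim reduced capacity only if respiration, depot mass, UCP1, or respiratory chain proteins support it.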